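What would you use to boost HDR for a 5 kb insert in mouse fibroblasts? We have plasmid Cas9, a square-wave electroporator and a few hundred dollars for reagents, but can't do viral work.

I'd use the DNA-PK inhibitor AZD7648, which suppresses end joining and should fit your budget. Add it at 0.5 to 1 µM straight after electroporation and wash it out after 48 hours. M3814 at 1 to 2 µM is a good substitute.

At 5 kb, enrichment matters just as much. Use an endotoxin-free donor with 800 to 1,000 bp arms, a disrupted guide site and a selectable marker, ideally promoterless if the locus is expressed. Cut within about 10 bp of the insertion point, and pulse actively dividing cells.

Split one electroporation into treated and untreated wells and compare junction PCRs. If gains are small, try flanking the arms with guide sites so Cas9 releases the donor. These inhibitors can promote large deletions, so check both junctions and copy number in your clones.

Another cheap option is 70 µg/mL nocodazole in the cuvette only, changing the medium after 15 to 18 hours. Its benefit is uncertain, so compare against matched DMSO. Overnight pretreatment can make your usual pulse lethal.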